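A colony blot is meant to show how much protein yeast secrete. Yet Pichia carrying a methanol-activated gene can stain as darkly without methanol as with it. In a strong producer, a trickle of expression probably builds up on the membrane until the stain saturates. Whenever a response needs little input, turning that input down can seem to do nothing.

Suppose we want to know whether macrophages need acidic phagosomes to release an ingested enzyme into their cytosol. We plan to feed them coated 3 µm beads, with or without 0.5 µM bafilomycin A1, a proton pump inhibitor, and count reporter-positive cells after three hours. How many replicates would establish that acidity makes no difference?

No number would suffice. Bafilomycin corresponds to withholding methanol, leftover pumping to the trickle, and escape to the stain. Replication could merely add confidence to a false verdict of pH independence. In dendritic cells, this dose can spare some acidification and allow escape that ammonium chloride abolishes. Reports conflict, and in macrophages it is a suspicion to test.

Before fixing the sample size, follow pH with acid-sensitive beads for all three hours. Compare escape under solvent, bafilomycin and the lowest ammonium chloride concentration that flattens the pH signal. Then replicate that design, claiming independence only if escape survives verified neutralisation. Bafilomycin alone can show at most that strong acidification is unnecessary.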